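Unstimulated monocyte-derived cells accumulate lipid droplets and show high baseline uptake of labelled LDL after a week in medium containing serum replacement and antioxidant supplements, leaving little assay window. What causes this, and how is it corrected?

The likeliest cause is the serum replacement. Some formulations contain lipid-rich albumin and plenty of insulin, which together promote fat storage over a week. However, lipid loading doesn't necessarily raise LDL uptake, so the droplets and the uptake may have separate causes.

1. The medium is supplying excess lipid. Differentiate in RPMI with 5 to 10% of a tested FBS lot, then switch to 0.2 to 0.5% fatty-acid-free BSA for the last 24 hours, keeping the growth factor. Lipid withdrawal raises LDL receptor expression, which helps if you're measuring that receptor but can increase background otherwise.

2. The cells are constitutively taking up LDL. Macrophages grown in M-CSF ingest native LDL by macropinocytosis and express abundant scavenger receptors for modified LDL. Reduce the probe to 2 to 10 µg/mL for one to two hours, and try day five cells. GM-CSF is an alternative if a different phenotype is acceptable.

3. The supplements are contributing. Mixtures such as B-27 contain insulin, fatty acids and corticosterone as well as antioxidants, and antioxidants can suppress responses that depend on oxidation. Omit them unless survival suffers. Check for catalase in particular. In monocytes becoming dendritic cells, days of removing extracellular peroxide can raise LDL uptake, apparently because the cells make more oxidants inside. This may not hold for macrophages, low catalase doses or other antioxidants.

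4. The probe has aggregated or oxidised, which increases uptake outside the LDL receptor pathway. Use a fresh lot, store it dark at 4 °C, and never freeze or vortex it.

The quickest test is to split one donor's cells between serum replacement and FBS, each with and without antioxidants. Stain with BODIPY 493/503 on days three and seven, and measure uptake in separate wells. Include unlabelled cells for autofluorescence, a 4 °C control for surface binding, and a 25-fold to 50-fold excess of matching unlabelled LDL. Droplets that track with an additive identify the source, while uptake that resists competition suggests macropinocytosis or aggregates. If uptake tracks with a supplement containing catalase, compare CellROX staining too, since brighter cells with the supplement would fit the oxidant explanation.

If the window remains narrow, measure cholesteryl ester after 24 hours with 50 µg/mL acetylated LDL, which distinguishes cholesterol loading from background triglyceride.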